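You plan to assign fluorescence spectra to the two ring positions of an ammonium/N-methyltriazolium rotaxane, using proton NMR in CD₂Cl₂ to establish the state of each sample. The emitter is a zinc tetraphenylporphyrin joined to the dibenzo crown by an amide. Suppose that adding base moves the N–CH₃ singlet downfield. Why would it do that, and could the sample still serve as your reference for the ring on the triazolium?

With this crown, a working shuttle moves its methyl downfield on deprotonation, by roughly half a ppm. The upfield change familiar from porphyrin-free shuttles is the wrong standard, and applying it would make you discard a good reference.

The reversal depends on the porphyrin substituent, but the mechanism is unsettled. Calculations suggest that the protonated molecule may fold, so that the porphyrin shields the empty triazolium until shuttling separates them. The incoming crown might instead bring the porphyrin edge or linker near enough to deshield the methyl.

Qualify the sample from three other signals, which behave normally here, although no separate measurement of ring position has checked that reading. Base should move the triazolium C–H about 1.5 ppm downfield, its adjacent CH₂ about 0.7 ppm downfield, and the CH₂ groups flanking the ammonium about 1.2 ppm upfield. Acid should roughly restore them.

If they disagree or fail to return, postpone the fluorescence assignment. If they pass, use the deprotonated sample as your reference for the ring on the triazolium.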